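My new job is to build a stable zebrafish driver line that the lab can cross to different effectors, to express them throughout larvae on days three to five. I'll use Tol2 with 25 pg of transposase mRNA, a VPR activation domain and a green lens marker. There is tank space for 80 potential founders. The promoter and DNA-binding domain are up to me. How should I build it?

A line has to carry its activator through growth and breeding. If constant, widespread expression is costly, raising founders becomes a selection for animals that barely express it.

With my habitual choice, ubiquitin:Gal4-VPR, I'd hardly get that far: 15 pg with transposase is almost uniformly fatal by day five. Most embryos tolerate QF-VPR, which implicates the Gal4 portion, though the mechanism is unknown. Neither more injections nor the gentler KalTA4 is a dependable escape. Even ubiquitous QF-VPR could cost me months and yield a feeble line.

So I'll use QF-VPR under a heat-shock promoter, with QUAS effectors, since we only need expression for a few days. I'll titrate the plasmid from 1 to 15 pg with transposase, and start with one-hour shocks at 37°C from day two. Before keeping a founder, I'll require its offspring to show both a bright reporter and the intended effect on a target.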